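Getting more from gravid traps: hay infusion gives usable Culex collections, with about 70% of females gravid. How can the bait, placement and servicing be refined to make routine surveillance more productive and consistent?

Standardising the infusion will probably gain you most, since 70% gravid is already respectable. A good starting recipe is about 500 g of hay and 5 g each of brewer's yeast and lactalbumin in 120 litres of water, covered and fermented in shade for five to seven days. Keep the hay source and brewing time consistent, strain before use, and stagger batches so each round gets bait of the same age.

Use fixed, sheltered positions near vegetation, drains or buildings, away from lights, sprinklers and competing stagnant water. Try two or three spots at each new site before settling, because a few metres can matter.

Add about four litres per pan, with the intake roughly 3 to 5 cm above the surface, or as the manufacturer specifies. An overflow hole preserves that gap in rain. Set traps an hour or two before sunset and collect soon after dawn, closing the net before stopping the fan. Replace bait and recharge batteries every time, and chill catches promptly for virus testing.

Grass clipping or rabbit chow infusions are useful where hay is unreliable, but compare them in rotated traps first, as bait affects species composition. If the fan damages specimens, choose a trap that collects ahead of it. Track gravid females per trap night alongside bait batch and weather, excluding nights when the fan failed.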